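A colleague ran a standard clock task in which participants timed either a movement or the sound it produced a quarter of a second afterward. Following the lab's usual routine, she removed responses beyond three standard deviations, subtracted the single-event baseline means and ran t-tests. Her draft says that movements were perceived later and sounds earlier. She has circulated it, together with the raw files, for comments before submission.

The analysis shows that reports shifted, but the word "perceived" needs more support. Someone who times the wrong event on a fraction p of trials shifts both means inward by about p times the delay. Here, just 2% would yield around 5 ms apiece. Such an artifact can pass a t-test and can occur in separate judgment blocks.

Please restore the discarded responses, since trimming may leave some mistakes in while removing real, intermittent binding. Align all reports to the movement, and use each participant's baseline means and variances to fix two normal distributions, offsetting the sound's by the delay.

Then compare three accounts per participant. The null uses those distributions unchanged. The false-report mixture draws from the other event's distribution with probability p, shared across both judgments. Causal inference pulls the estimates together according to the inferred probability of a link, with a free causal prior. Maximize the likelihoods and compare AIC, calling differences below about 2.5 ties.

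Report p, how many participants each model wins, and group results with and without those favoring false reports. Label that exclusion as unplanned.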